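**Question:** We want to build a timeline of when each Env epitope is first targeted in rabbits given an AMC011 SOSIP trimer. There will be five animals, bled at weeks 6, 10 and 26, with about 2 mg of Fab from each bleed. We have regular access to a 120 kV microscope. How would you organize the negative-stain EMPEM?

**Best answer:** Every date of first appearance rests on a negative at the previous time point. In a mixture, such negatives are fragile, because a small population can probably stay hidden while larger ones dominate the detector.

If AMC011 is your only detector, a subdominant antibody might be present at week 10 but visible only at week 26. Your timeline would run late, mistaking a rise in prominence for the start of a response.

Use two trimers throughout, because a related one can uncover antibodies that the immunogen misses, particularly on conserved parts of gp41. Select a stable, native-like clade B relative that the sera recognize in ELISA. At every bleed, incubate 0.5–1 mg Fab overnight with 15 µg of each trimer separately, then purify and image them alike. Retain AMC011, since its relative may miss gp120 responses. Date each epitope from its earliest appearance on either probe, and label that "first detected".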